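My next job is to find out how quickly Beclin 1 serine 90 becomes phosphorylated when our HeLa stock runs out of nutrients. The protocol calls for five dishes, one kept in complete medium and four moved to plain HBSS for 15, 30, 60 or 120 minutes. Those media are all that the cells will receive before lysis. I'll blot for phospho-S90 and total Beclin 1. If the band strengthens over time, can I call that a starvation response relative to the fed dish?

The thing to check is whether my fed dish really is an unstimulated reference. It wouldn't be if I were borrowing treated lysates from a flux assay. Bafilomycin A1 at 100 nM for 3 hours brings up phospho-S90 in fed HeLa cells, and measuring against such a sample can understate what starvation does.

Here, though, the cells see only complete medium or HBSS. No dish gets bafilomycin, so there is no drug response to separate out, and the ordinary comparison holds. I have no use for an N-acetylcysteine control, and since the question concerns phosphorylation timing, I don't need a lysosomal block for flux.

That leaves a straightforward procedure.

1. I'll seed all five dishes at equal density and keep them subconfluent and well fed.
2. I'll stagger the starts so that every dish finishes together, rinsing the starved ones with warm HBSS to remove leftover medium. The fed dish gets matching rinses with complete medium.
3. I'll lyse on ice with protease and phosphatase inhibitors and load equal protein on one gel.
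4. I'll detect phospho-S90 and total Beclin 1 at unsaturated exposures and divide the first signal by the second for each lane.
5. I'll subtract the fed ratio from each starved ratio and plot the differences against time. This avoids dividing by a barely detectable band.
6. I'll repeat the series with independent cultures on separate days.

In HeLa cells, the signal is minimal under fed conditions, appears within half an hour of starvation and climbs over 2 hours, so these time points cover the useful range. I'll run the five dishes as written and read a reproducible rise above the fed lane as the starvation response.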